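The dye QUMA-1 is meant to reveal four-stranded RNA structures, and in human cells it does. In fixed malaria parasites, I read, much of its glow comes from DNA, probably at chromosome ends, so the RNA is overestimated. My general note is that selectivity depends on what else the sample contains.

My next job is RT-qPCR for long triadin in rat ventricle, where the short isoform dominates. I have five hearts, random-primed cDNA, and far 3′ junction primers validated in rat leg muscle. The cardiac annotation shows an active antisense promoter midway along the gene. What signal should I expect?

I too am moving a probe into new surroundings, where an unsurveyed molecule could add to the reading. My primers correspond to the dye, and a second RNA would correspond to the DNA. In mouse heart, triadin's internal antisense promoter also makes a sense RNA, joining an unannotated first exon to the remaining exons. For rat this is only a suspicion, but the signal may well overstate the long mRNA.

Nuclease controls can sort out the dye's sources, whereas both of mine would be RNA. I'll instead put a forward primer upstream of the promoter, crossing a splice junction that the short isoform lacks, and calibrate both assays to leg muscle. A much higher distal estimate would suggest internal initiation, which I'd confirm by 5′ RACE.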